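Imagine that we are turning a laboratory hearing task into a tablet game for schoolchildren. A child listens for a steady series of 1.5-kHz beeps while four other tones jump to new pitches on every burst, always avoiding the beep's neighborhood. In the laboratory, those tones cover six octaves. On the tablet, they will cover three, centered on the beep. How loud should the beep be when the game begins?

Counting tones per octave suggests a few extra decibels, but you should allow about twenty. With the distractors gathered around it, the beep no longer pops out, although its neighborhood stays empty. Children who found it easy stand to lose most, while those already struggling may change little. To forecast the new threshold, test with the distractors within a third of an octave of the beep, at the same number, level and timing. Start above that. Twenty is tentative, especially for children, so alternate both versions in the same players to check.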